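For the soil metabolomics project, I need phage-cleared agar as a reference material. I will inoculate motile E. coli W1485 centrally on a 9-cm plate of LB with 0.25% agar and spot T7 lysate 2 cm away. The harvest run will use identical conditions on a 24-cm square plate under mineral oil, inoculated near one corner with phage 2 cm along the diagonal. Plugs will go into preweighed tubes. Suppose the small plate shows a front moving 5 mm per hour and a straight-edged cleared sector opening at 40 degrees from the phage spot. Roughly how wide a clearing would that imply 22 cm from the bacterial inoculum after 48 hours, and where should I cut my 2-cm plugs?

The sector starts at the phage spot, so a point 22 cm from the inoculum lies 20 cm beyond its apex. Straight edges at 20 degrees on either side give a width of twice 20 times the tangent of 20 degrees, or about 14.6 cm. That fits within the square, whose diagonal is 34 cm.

We have assumed so far that an angle held for about five hours will hold for forty. Does anything change along the edges as the gap grows? Killing leaves an enlarging patch of unconsumed attractant between two populations that navigate toward it. They could be drawn together too gradually for a 9-cm plate to show.

That makes the extrapolation doubtful, but does not prove that the gap closes or say where. For that we depend on a limited set of experimental results: at about this speed, the flanks commonly reunite during the second day, on the order of 15 cm from the inoculum. Infected swimmers still carry T7 onward, but clear only a slender track. The useful agar lies in the bulge before the reunion, which tracing the plate's clear outline will reveal.

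We should therefore expect a narrow track at 22 cm, unlikely to hold a 2-cm plug. Cut from the bulge nearer the phage spot, on the diagonal roughly 6 to 9 cm from the inoculum. Its position may shift, so trace the boundary at harvest and keep every plug inside it.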